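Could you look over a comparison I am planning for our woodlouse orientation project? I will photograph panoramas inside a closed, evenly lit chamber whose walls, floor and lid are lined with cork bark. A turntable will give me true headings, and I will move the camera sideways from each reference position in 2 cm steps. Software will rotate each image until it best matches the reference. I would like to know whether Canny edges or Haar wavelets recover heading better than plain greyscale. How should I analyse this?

Your comparison with plain greyscale is the right one. That baseline can mislead when panoramas include sky. In level, unobstructed views of simulated tussocks, simply zeroing the sky lets pixels match edges at 1°/px. Your camera sees bark in every direction, so a sky mask would select nothing and return the same images.

Prepare the three encodings at 0.5, 1, 2 and 4°/px, processing reference and displaced photographs identically. Keep the wavelet orientations separate, since horizontal details tend to do worse than the others in an indoor arena.

For each displaced photograph, find the rotation with the smallest difference from its reference, and compare the resulting heading with the turntable reading. Count an error above 22.5° as a failure. Use enough reference positions to estimate a failure rate at each step, then find the sideways distance at which that rate reaches 10%.

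Tabulate those distances by resolution, and credit edges or wavelets wherever they tolerate more displacement than plain greyscale.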